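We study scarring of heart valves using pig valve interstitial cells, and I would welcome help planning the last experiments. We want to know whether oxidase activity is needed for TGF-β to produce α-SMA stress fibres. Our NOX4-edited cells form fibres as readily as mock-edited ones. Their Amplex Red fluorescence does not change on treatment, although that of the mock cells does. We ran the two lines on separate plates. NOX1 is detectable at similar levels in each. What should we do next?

Run both lines on one plate with an H₂O₂ standard curve, and compare their absolute production before interpreting the fibres. Include vehicle and TGF-β for each, and divide the amount of H₂O₂ by mg protein and by assay hours.

An unchanging signal may be an unchangingly high one. Losing NOX4 can abolish the TGF-β response while leaving basal peroxide elevated through NOX1. Similar NOX1 levels do not exclude this, since its activity depends on partners, and the shared subunit p22phox can increase. This picture comes from liver stellate cells, is not seen by every lab, and leaves the causal role of p22phox open, so verify it in valve cells.

If your edited line is high, profile the other oxidases, CYBA, NOXO1, NOXA1, RAC1 and the NOX2 partners, and immunoblot any that shift. Then deplete NOX1 transiently with siRNA, looking for loss of both peroxide and fibres. Confirm with separate and joint knockdowns in unedited cells and an independent line. Consider the fibres oxidase-independent only if they form when output is clearly low.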